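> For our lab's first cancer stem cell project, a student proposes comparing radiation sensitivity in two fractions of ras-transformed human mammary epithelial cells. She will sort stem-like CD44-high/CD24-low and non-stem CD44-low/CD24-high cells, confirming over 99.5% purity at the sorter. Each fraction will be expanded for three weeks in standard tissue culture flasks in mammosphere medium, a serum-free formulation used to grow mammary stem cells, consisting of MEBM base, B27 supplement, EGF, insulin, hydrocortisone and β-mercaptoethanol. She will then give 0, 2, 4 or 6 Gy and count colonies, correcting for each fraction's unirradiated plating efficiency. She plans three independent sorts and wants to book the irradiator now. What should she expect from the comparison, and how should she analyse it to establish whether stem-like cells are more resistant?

The expectation of resistance concerns cells that are stem-like when irradiated, whereas this design establishes identity three weeks earlier. Sorting error alone is a small worry at 99.5% purity, unless the contaminants grow much faster. Unequal baseline colony formation is covered by the plating efficiency correction. The harder question is whether the expansion preserves the difference that was sorted.

Mammosphere medium sounds as though it should. However, mammosphere culture enriches for stem-like cells largely by denying attachment, so that anchorage-dependent cells die. Standard tissue culture flasks remove that selection. What remains, MEBM with EGF, insulin, hydrocortisone and supplements, is close to ordinary mammary epithelial growth medium, with nothing evidently able to hold either state fixed. Transformed mammary cells are known to switch between these states, and three weeks allows both switching and overgrowth. Convergence is therefore a real risk, although its speed in this line is unknown.

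Nor must the fractions respond to the plastic alike. Without serum attachment factors, one could spread as a monolayer while the other forms floating clusters, adding differences in cell contact, cycling and dissociation damage. Moving both to low-attachment flasks would not solve this, because it would select stem-like survivors from the non-stem fraction.

As proposed, similar survival curves could mean that the cultures had converged, and different curves could reflect how they grew. Three sorts would reproduce either bias, and no analysis of colony counts could remove it. Greater stem-like resistance is plausible, but cannot be confidently expected.

She should drop the three-week expansion and book the irradiator for the day after each sort. Colony assays need few cells, so both fractions can be plated directly as single cells in the line's usual adherent medium, with spare dishes restained for CD44 and CD24 at irradiation to confirm that they remain distinct. She should then fit linear-quadratic curves to the corrected survival and test the fraction-by-dose interaction, treating each sort as a paired replicate. Consistently higher survival in the verified stem-like fraction would support greater resistance.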